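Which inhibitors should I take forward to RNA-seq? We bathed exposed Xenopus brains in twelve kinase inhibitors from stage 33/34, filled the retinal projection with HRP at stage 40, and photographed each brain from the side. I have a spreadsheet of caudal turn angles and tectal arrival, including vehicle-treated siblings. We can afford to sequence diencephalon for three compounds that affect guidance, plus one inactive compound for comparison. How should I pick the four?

Most people would rank by change in angle and take the inactive compound from the bottom. But angle and arrival describe only the axons that made it round. Failed guidance often leaves many stopped at the turn while the others reach the tectum correctly, so your "inactive" compound could be a strong hit. Rescore the photographs for how much of the tract gets through.

1. Hide the treatment labels and keep every well-filled brain, including those with an innervated tectum.
2. Use controls to fix landmarks for the mid-diencephalic turn, a rule for tract edges, and how far beyond the turn to search.
3. Measure the width at the turn, perpendicular to the tract. This is W1.
4. Measure the greatest width beyond the turn. This is W2.
5. Calculate W2/W1 per brain. Enter zero if axons reach the turn but none pass, and tally tracts that never reach it separately.
6. Compare each compound with its sibling controls, which should be near 1. A strong stall can bring the ratio down to about half that. Keep angle, straying and loose bundling as separate scores.

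Before paying for libraries, inspect both widths, because spreading at the turn lowers the ratio and spreading afterward can conceal a stall. Confirm that endings collect at the turn. If they are scattered along the route, test for slow growth with a later fixation.

Choose three compounds with reproducible narrowing or misrouting, and a comparator that matches vehicle on every score. The ratio does not give a percentage of stalled axons, and it can miss a whole tract turning wrongly.

Finally, bath treatment reaches the axons too, so the diencephalon may not be where a hit acts. Electroporate a dominant-negative form of its target into the brain, sparing the eye. Similar narrowing would support sequencing that tissue.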